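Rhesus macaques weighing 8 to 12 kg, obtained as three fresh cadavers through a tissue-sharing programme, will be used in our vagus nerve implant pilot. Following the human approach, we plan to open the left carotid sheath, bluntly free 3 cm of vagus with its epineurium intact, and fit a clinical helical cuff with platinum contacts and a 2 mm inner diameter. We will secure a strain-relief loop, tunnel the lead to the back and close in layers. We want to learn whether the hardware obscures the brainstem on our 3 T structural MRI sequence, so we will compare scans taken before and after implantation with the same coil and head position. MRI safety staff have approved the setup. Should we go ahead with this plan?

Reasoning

The cuff was sized for humans, so it may sit loosely on a macaque vagus. In a living animal, a poor fit or extensive dissection could affect stimulation, blood supply and nerve survival. Here the endpoint is an image of a cadaver, and the hardware only needs to stay in a representative position. The helix, secured loop and layered closure should achieve that.

Platinum differs from tissue in magnetic susceptibility by roughly 280 parts per million, but the disturbance from a small object falls with the cube of distance. Even a generous ten cubic millimetres would shift the field by less than 0.1 parts per million at 2 cm, or around ten hertz at 3 T. That is small beside the usual structural imaging bandwidth of a hundred hertz or more per pixel. The lead may produce wider effects through its alloy or radiofrequency coupling, but those are part of what the pilot is meant to measure, and the realistic routing should represent them reasonably well.

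Air introduced during dissection could produce a signal void resembling a metal artefact. Its susceptibility differs from tissue by only about nine parts per million, however, so small pockets should disturb the image mainly within several millimetres of the wound. The carotid sheath in the neck is separated from the brainstem by muscle and bone, making it unlikely that trapped air would falsely suggest that the hardware obscures the target.

Postmortem cooling and loss of circulation will alter tissue contrast, and some drift may occur between scans. These changes are diffuse, whereas hardware causes voids, distortion or shading related to its position. Each animal provides its own baseline with the same coil and head position, so the two should be distinguishable. Death also leaves the magnetic properties of the implant essentially unchanged, so it should not conceal a substantial artefact.

The design is very likely to answer this structural imaging question, and the pilot should proceed as described.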